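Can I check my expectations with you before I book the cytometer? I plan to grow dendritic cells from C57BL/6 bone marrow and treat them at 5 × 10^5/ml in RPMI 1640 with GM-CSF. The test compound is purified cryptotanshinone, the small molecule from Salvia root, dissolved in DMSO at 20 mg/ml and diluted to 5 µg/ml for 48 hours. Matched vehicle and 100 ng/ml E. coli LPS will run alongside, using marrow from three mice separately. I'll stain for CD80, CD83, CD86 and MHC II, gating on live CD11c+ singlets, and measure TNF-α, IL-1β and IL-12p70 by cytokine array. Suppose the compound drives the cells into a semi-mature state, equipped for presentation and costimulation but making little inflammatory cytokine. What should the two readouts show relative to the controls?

A semi-mature state separates surface maturation from cytokine secretion, so each readout needs placing between vehicle and LPS. The 4,000-fold dilution leaves 0.025% DMSO, which is low and matched by the vehicle.

Endotoxin arriving with the compound would not be matched. However, reaching a roughly stimulatory 0.1 ng/ml would require 20 ng per milligram of compound, which is unlikely for a purified, lipophilic small molecule. That concern applies much more to plant polysaccharides and crude extracts.

The vehicle also lacks the compound's orange colour, and retained compound could add optical background. To mimic maturation, it would have to survive washing and rival bright antibody signals across several channels. That is unlikely for this quinone at about 17 µM, and an unstained treated aliquot would reveal any contribution.

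Under the stated supposition, live CD11c+ cells should show higher CD80, CD83, CD86 and MHC II than vehicle, in median intensity or the proportion staining brightly, possibly approaching LPS levels. TNF-α, IL-1β and IL-12p70 should stay near vehicle levels. LPS should raise both markers and cytokines, with TNF-α giving the clearest contrast, since IL-1β and IL-12p70 release can be modest with LPS alone.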